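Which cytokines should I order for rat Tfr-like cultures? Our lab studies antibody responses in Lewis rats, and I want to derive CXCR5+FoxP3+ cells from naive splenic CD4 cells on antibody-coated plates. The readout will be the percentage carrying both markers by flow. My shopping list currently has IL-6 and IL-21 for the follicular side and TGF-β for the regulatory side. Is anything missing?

**Best answer:** Get anti-IFN-γ and anti-IL-4, and start with just those and 5 ng/mL TGF-β at plating. Mouse cultures reach roughly 40% double-positives that way. Adding IL-6 and IL-21 strips out nearly all their FoxP3, and adding IL-2 represses CXCR5.

That needs checking in rats. Set replicate wells of the simple recipe beside wells lacking TGF-β and wells given one extra each: your IL-6/IL-21 pair, IL-2 (40 ng/mL) or anti-IL-2 (10 µg/mL). Score both markers at 3.5 days, and stay with the simple recipe unless an extra repeatedly yields more double-positives.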